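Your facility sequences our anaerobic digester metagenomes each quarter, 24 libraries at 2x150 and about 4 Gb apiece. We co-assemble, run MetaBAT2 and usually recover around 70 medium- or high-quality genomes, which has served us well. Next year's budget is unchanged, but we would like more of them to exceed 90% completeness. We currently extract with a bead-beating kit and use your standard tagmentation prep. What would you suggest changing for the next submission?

I would move roughly a third to half of the budget into long reads. Near-complete genomes are usually held back by repeats and related strains that fragment the assembly, and more 2x150 data does little for either.

Keep all 24 short-read libraries at about 2 Gb each, since their coverage patterns drive binning. Put the savings toward one Nanopore PromethION run on three or four representative samples, aiming for 50 Gb or more. Library prep costs won't fall with depth, so if the quote is tight, drop to 12 to 16 libraries or run long reads just twice a year. PacBio HiFi is the alternative if accuracy matters more than cost per base.

For those samples, use gentler lysis, with enzymes plus brief bead-beating, and a ligation prep. Aim for at least 1 µg of clean DNA, mostly above 10 kb. Keep some beating, or you will underrepresent tough Firmicutes and methanogens. Leave the short-read extraction and tagmentation unchanged so your quarters remain comparable.

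Assemble with metaFlye, map the short reads back for coverage, and combine MetaBAT2 and SemiBin2 bins with DAS Tool. Score them with CheckM2 and dereplicate across quarters with dRep.

Before submitting, check the coverage of your 70 to 90% complete genomes. Those above about 20x should benefit most, while those below 10x mainly need depth, which co-assembling past quarters provides for free.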